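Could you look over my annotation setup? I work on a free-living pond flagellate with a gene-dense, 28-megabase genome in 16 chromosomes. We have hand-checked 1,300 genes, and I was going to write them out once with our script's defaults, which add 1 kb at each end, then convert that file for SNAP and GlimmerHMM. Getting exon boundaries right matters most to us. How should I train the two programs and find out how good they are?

Test that 1 kb default before touching any other setting, and let each program have its own answer. Flank length can count for as much as the number of genes you checked. With a set your size, SNAP could give up as many as ten or so points of exon sensitivity and specificity at 1 kb compared with 250 bases. GlimmerHMM may do just as well or slightly better with the longer flanks, so it would give you no warning.

Here is what I would do.

1. Lock away the checked genes from one chromosome as your final exam. Take a separate tuning set from the other chromosomes.
2. Write out what remains at 250, 500 and 1,000 bases per end. Offset the exon coordinates for each file and compare gene IDs, as scripts can drop genes near sequence ends.
3. Build all six models, and run them over the full chromosomes where your tuning genes lie.
4. Judge predictions only from each tuning gene's start codon to its stop. Anything outside could be an undiscovered gene. Count exons with both edges right, then divide by the reference exon count for sensitivity and the predicted exon count for specificity.
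5. Pick each program's winner on those two numbers. Whole-gene scores can sit still while exon scores slide.
6. Maintain two exports if the winners differ. If your pipeline takes only one, suit the program that reacts more strongly, probably SNAP.
7. Resample the training genes and see whether the order holds, since a point or two could be chance. Then score the locked chromosome, just once. Redo the comparison after adding more genes.

If you have no time for this, 250 bases is a reasonable start for SNAP in a genome as dense as yours. The evidence is slim, though. The mechanism is unproven, I can't speak for lengths outside this range, and your flagellate may prefer another value.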